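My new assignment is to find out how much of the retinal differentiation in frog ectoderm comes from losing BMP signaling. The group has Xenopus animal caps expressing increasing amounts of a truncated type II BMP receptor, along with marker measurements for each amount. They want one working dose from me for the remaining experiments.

This receptor can silence much of Activin/Nodal signaling before BMP is fully blocked, and the double loss favors retina. Peak marker expression could therefore mislead me. I'll blot phospho-Smad1/5/8 and phospho-Smad2 across decreasing doses, keeping the strongest BMP block that leaves Smad2 within control scatter. There may be none, in which case I'll report dual inhibition. Findings vary between labs, so I need to check our caps. Beyond frog caps, I'd test retina formation with and without Activin/Nodal blockade, since prolonged dual inhibition can repress eye-field genes in adherent human embryonic stem cells.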